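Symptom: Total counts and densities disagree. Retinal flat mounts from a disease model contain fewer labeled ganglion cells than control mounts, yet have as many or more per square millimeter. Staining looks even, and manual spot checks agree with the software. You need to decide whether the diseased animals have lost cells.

Likely cause: The diseased mounts may be missing more of their outer retina. Because that zone holds few cells, removing it takes away proportionally more area than cells. Density goes up, the total goes down, and recounting fixes neither.

Remedy: Recalculate within the anatomy shared by all specimens. Map each image, at a common scale, by radius from the optic disc and angle from superior. Within each thin ring, order pixels by angle, discard relief-cut gaps and set out the remainder as a centered row with its counts. Holes and folds remain missing values. Overlay both groups at the disc, intersect the masks and compute cells per area in the overlap, once per animal. For unoriented mounts, use the greatest radius around the disc that all of them preserve.

Confirmation: Subtract each mount's area from the area of the union of all masks, and see whether the shortfall differs by group. Look for torn borders, since small eyes and shrinkage also produce small mounts. Report both density measures. A gap that narrows in the overlap points to coverage.

Limit: This analysis cannot detect cell loss outside the overlap.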